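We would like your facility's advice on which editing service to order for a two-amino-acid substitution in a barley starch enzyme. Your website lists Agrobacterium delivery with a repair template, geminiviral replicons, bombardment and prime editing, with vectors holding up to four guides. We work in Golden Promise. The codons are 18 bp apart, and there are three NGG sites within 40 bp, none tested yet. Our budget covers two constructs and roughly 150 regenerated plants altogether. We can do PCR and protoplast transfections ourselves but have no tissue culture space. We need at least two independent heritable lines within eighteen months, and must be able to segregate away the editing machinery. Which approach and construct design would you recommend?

We'd recommend prime editing, delivered by Agrobacterium into immature Golden Promise embryos. One pegRNA can cover both codons, and simple T-DNA insertions segregate readily. Efficiency varies greatly by target, so test before committing plants.

1. Check orientation first. Both codons must lie downstream of the nick on the PAM strand, ideally with the first close to it.
2. For each usable site, try primer binding sites of about 10 to 13 nt and templates extending 10 to 15 nt beyond the last change. Use engineered pegRNAs and a current plant-optimised editor, and silently disrupt the PAM if possible.
3. Compare designs in protoplasts, with and without a nicking guide, scoring amplicon reads carrying both changes.
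4. Order the best two as separate constructs, with about 75 plants each. Several percent complete editing would be encouraging.
5. Sequence T0 plants, favour strongly edited, low-copy events from different embryos, and screen about 50 T1s each for the edit and absence of T-DNA and backbone.

Allow roughly three months for testing and nine to twelve to reach T1 seedlings, with tissue culture done here.

If no site is suitably placed or editing stays well below 1%, we'd use a geminiviral replicon donor with your best cutting guide, although two lines from 150 plants would be uncertain. Plain repair templates are usually too inefficient, and bombardment complicates segregation.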